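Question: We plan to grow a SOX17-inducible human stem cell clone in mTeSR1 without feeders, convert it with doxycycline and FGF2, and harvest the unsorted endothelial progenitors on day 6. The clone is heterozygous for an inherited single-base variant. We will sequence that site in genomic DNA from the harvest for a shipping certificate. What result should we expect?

Model answer: Contaminating feeder DNA is a common concern, but this culture has no feeders.

A fixed procedure follows a growth period, and such periods can leave lasting physiological effects. Yeast kept longer in slow culture, for example, can later lose more viability, for unknown reasons. Here, growth in mTeSR1 rather than E8 may well reduce CD31+CD34+ purity from about 90% to 50–65%.

To affect the answer, however, converted and unconverted cells would have to differ in the property measured. Both carry the clone's inherited variant, so their proportions are irrelevant. Expect a heterozygous result, with both alleles about equally represented. Keep the cells in mTeSR1, convert as planned, and sequence DNA from the whole harvest.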